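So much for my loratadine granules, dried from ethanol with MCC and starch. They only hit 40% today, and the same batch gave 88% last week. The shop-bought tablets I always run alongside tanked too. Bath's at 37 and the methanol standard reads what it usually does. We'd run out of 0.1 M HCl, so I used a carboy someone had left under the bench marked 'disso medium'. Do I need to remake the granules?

No, keep the granules. The shop-bought tablets failed too, so the test is the likely culprit, and that carboy is the obvious suspect. Loratadine is a weak base that dissolves well in acid and very poorly near neutral pH, so a buffer, water or overdiluted acid could do this. Your methanol standard wouldn't show it.

Check the carboy's pH, which should be about 1.1 for 0.1 M HCl. Whatever it reads, make fresh medium by adding 8.3 mL of concentrated (37%) HCl to water and making up to a litre, then rerun the granules and tablets together. If both recover, record today's run as invalid because of the medium.

If both stay low in fresh acid, check the paddle speed and height, and whether the filters have changed. I'd only suspect the granules if the tablets recover and they don't.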